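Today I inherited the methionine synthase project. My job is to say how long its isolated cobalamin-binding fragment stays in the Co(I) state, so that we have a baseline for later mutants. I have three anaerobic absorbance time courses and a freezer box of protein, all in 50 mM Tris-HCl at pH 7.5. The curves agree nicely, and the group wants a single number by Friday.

These curves arise from protein and solution together, so their agreement cannot tell me which sets the pace. In CarH, anaerobic Co(I) decays to Co(II) faster in Tris than in phosphate. I don't know whether my fragment does likewise, so I'll check. I'll exchange some thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and follow 388 nm in both buffers at matched pH, ionic strength, temperature, degassing and lighting. I'll report both half-lives with their conditions, then test every mutant in whichever buffer preserves Co(I) longer.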